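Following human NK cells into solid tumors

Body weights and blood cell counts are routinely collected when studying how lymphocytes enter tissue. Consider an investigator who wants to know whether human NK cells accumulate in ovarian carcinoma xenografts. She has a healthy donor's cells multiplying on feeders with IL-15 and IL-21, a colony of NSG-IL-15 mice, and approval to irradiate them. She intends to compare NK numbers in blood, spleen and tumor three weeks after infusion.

The most consequential choice is how the cells spend their last days in culture. Maintaining cytokines until infusion seems the natural way to keep them vigorous. However, such strongly stimulated cells can make mice lose weight in the first 24–48 hours, accompanied by a rise in circulating human IFN-γ. The episode usually passes, but irradiation aggravates it, and with certain donors it is severe enough to end an experiment. A final rinse does not quiet the cells, and removing T cells guards only against later graft-versus-host disease. The remedy is a rest of two to four days without cytokines.

Begin with a first expansion of roughly two weeks, since cells regrown after thawing perform less well, and prepare more than the doses require. Wash the culture and resuspend it near one million cells per mL in RPMI containing 10% serum. Add no cytokines then or at any subsequent feeding. Two days is a sensible first choice. Flow cytometry on either side of the rest should show CD69 decreasing, with viability, CD16, NKp46 and NKG2D preserved.

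Irradiate the recipients four days before infusion. NSG-IL-15 mice tolerate 1.5 Gy, although they maintain fewer circulating NK cells than NOG-IL-15 mice, for which 0.9 Gy is the starting dose. Weigh each animal, wash the cells, and give ten million intravenously once. Continue weighing every day under the approved humane endpoints.

Resting has no apparent cost in persistence, because transgenic IL-15 takes over the cells' support. The same cannot be assumed for ordinary NSG mice. Experience with the procedure is also narrow, and its effect on tumor entry is unknown. The investigator should therefore first confirm, in a few irradiated animals per donor, that weight holds, plasma human IFN-γ stays low, and human CD45⁺CD56⁺ cells remain at about three weeks. If the animals still lose weight, she should rest the cells for four days or change donors.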